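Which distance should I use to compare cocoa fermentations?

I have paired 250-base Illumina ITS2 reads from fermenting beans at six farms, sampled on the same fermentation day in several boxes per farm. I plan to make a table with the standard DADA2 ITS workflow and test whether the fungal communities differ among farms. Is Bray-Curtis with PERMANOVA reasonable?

Yes, with a check on dispersion, but how you build the table may matter more. Read quality can plunge in particular fungi, at around forward base 200 in the yeast Meyerozyma, for example. The default truncQ=2 leaves those tails largely intact, and the pairs then fail the error filter or won't merge. A genus dominating one farm could vanish, distorting any distance. Relaxing maxEE is unlikely to rescue the merging.

Strip primers and read-through, then give all samples to Trimmomatic PE with SLIDINGWINDOW:5:20, which clips each read where it deteriorates. Take pairs with both mates surviving into filterAndTrim with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50. Learn errors from that output, denoise and merge.

The evidence comes from ant fungus gardens and simple mocks, so check it on cocoa. Run the pipeline without clipping too, and calculate log2(trimmed relative abundance / untrimmed relative abundance) per genus and sample. List newly detected genera separately and compare counts. If long amplicons drop out, trim more gently. Then calculate your distances.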